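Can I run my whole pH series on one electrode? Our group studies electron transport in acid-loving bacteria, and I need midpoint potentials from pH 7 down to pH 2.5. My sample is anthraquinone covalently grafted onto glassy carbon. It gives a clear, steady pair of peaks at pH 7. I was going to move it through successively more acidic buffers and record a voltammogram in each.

A wave from an adsorbed protein depends on its structure at the surface, and acid can abolish that wave permanently even when the dissolved protein stays folded. That is why protein films need their usable pH range established first. Your anthraquinone, however, is a small, covalently attached molecule with no fold to lose, so go ahead with one electrode. Equilibrate it in each deoxygenated buffer, average the anodic and cathodic peak potentials, and plot the result against pH. Expect roughly −59 mV per pH unit at 25 °C for two electrons and two protons.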